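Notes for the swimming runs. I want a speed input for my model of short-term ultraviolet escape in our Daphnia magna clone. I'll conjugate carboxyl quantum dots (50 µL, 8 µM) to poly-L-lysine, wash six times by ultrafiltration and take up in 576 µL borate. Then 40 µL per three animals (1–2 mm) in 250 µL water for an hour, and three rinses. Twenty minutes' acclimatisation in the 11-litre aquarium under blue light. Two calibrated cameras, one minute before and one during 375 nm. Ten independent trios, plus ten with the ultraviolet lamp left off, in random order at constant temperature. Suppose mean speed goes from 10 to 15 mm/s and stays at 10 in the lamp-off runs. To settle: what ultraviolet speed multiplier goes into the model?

The exposed trios give 15/10 = 1.5 and the lamp-off trios give 10/10 = 1.0, so there is no drift with time in the tank to correct for. Order is random and temperature is constant, which leaves the lamp as the cause.

Could the label distort the ratio? The dots form a very thin coat on a millimetre-sized animal, so added mass and drag should be small, and each animal carries the same coat before and during exposure. Any proportional slowing cancels. The dots will also glow more brightly under 375 nm, but a clearer spot should reduce position jitter, which would if anything lower apparent speed. Neither is a plausible source of an extra 5 mm/s, which is several body lengths each second.

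The trio is the replicate, so I'll take the uncertainty from the ten during/before ratios in each group. The value describes the first minute at this lamp intensity, which suits a short-term escape model.

The ultraviolet speed multiplier is 1.5, applied to a baseline of 10 mm/s.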